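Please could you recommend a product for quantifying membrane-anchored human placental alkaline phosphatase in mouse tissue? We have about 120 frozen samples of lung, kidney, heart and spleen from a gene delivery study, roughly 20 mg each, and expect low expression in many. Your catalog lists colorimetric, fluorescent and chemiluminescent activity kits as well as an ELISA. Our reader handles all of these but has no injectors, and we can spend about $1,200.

I'd choose the chemiluminescent activity kit, which is the most sensitive option for your weak samples. Choose a glow-type assay intended for placental phosphatase or SEAP, which needs no injectors. Duplicates, standards and a pilot will take about 400 wells, so check that pack size against your budget. Fluorescent MUP is a good cheaper fallback, whereas colorimetric kits may miss low expression and four ELISA plates would probably cost too much.

Because the enzyme is membrane-anchored, homogenize each sample in about 200 µL of Tris-buffered saline with a kit-compatible detergent, such as octyl glucoside, avoiding EDTA and phosphate. Heat at 65 °C for 30 minutes to inactivate most mouse phosphatases, then read in white plates after a fixed incubation. Include purified placental enzyme standards and untreated tissue from each organ. Kidney can retain high background despite heating, so test untreated kidneys in your pilot and confirm any excess over them by staining or reporter mRNA.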